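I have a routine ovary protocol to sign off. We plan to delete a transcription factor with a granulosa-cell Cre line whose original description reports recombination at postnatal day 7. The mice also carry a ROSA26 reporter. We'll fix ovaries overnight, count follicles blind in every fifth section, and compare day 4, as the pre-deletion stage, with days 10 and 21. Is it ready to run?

The counting is fine. What stops me is the label "pre-deletion", which depends entirely on a date from another group. Seeing recombination at a given age doesn't show that it was absent earlier. That takes younger samples and a sensitive assay, and surviving protein can make even those look untouched.

If this line acts before day 4, our baseline is already mutant. I could read an early defect as a difference that existed before deletion, or claim that the gene had been left intact while follicles formed. I have no evidence that this particular line is early, so it remains a suspicion.

There is a precedent in the testis. AMH-Cre, usually quoted at E14–15, can turn on a ROSA26 reporter in essentially all Sertoli cells by E12.5, with the target protein gone about a day later. Documenting its onset means looking before E12.5. Labs get mixed results even there, so I can't transfer the two-day gap to ovaries.

I'll hold the protocol until we have stained day 4 ovaries for the reporter and our protein. If granulosa cells are labeled, I'll step back through birth and fetal stages until they aren't, and check target excision by PCR. Only a stage shown to be unrecombined will be called pre-deletion.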